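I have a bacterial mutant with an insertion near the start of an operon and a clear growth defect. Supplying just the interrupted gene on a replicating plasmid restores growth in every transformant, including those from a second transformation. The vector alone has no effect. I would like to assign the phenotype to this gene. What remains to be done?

Measure downstream expression in the rescued cultures themselves, by RT-qPCR or immunoblot, alongside wild type, mutant and vector control. Your plasmid can reactivate silenced downstream genes, apparently by recombining with the chromosome, even in every transformant. Empty vector lacks the shared sequence and misses this. How often it happens is unknown.

Also test those clones for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. If growth recovers with downstream genes still silent, your gene suffices. If their expression returns, the rescue implicates only the operon.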